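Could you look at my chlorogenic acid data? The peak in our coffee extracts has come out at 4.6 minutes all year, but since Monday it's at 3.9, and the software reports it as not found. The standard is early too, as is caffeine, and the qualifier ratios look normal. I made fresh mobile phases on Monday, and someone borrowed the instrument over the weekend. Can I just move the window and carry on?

Not yet. With the standard and caffeine early too, it's almost certainly still chlorogenic acid, but a 15% shift could merge it with its isomers. Monday's mobile phase is my first suspect.

1. Take a minute to check the column, solvent lines, gradient, flow and oven temperature, since the borrower may have changed something. Compare pressure with last week's trace.
2. If those match, remake both phases, checking the organic solvent, proportions and acid. Excess organic best explains both compounds moving.
3. Purge the lines, equilibrate for 20 column volumes and inject the standard three times.
4. If it's still early, test pump proportioning and try a spare column.

If 3.9 minutes persists and is stable, move the window and document it once isomer separation, fresh calibration and QCs pass. Rerun the samples measured since Monday unless they meet those checks.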